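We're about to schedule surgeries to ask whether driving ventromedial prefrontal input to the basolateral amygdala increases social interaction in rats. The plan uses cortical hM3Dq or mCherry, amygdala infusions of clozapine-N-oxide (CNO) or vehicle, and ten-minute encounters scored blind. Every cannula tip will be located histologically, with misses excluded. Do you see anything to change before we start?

Misplaced cannulas are what most reviewers would ask about, and your histology covers them.

What remains untested is whether an activator of cell bodies is still an activator out on the axon. Each compartment has its own downstream targets, so an identical signal can yield opposite outcomes. Your infusions act on prefrontal endings, and if those are dampened, you would attribute to extra input a behavior caused by less.

In slices of your pathway, terminal hM3Dq can shrink evoked responses by about a third. The evidence is modest, reports from other labs conflict, and neither the cause nor the effect in vivo is known.

Please schedule a slice group first. Give it channelrhodopsin together with hM3Dq, include opsin-only controls, and allow six weeks. With the prefrontal somata cut away, record light-evoked amygdala currents for five stable minutes and then in 10 μM CNO. Staining for c-Fos won't substitute, because it doesn't measure release. Book the behavioral surgeries only if CNO enlarges the currents and leaves the controls unchanged.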